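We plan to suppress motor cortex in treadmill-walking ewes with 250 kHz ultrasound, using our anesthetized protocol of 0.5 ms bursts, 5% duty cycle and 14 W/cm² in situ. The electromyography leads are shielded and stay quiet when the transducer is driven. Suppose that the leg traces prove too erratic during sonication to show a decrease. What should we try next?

Electrical pickup is the usual suspect, but your leads are quiet with the transducer running. Look instead at the dose, which comes from subjects that couldn't respond to it. A stimulus can pass uneventfully under anesthesia and still disturb a conscious animal, whose movements then enter the measurement.

Most awake sheep shake their heads or move suddenly at your intensity, even with negligible heating. Nobody knows why. Those movements could bury a decrease of only 4–8%, and you would wrongly decide that suppression had failed.

Try less intensity, chosen ewe by ewe, and preferably before you collect any data. Sonicate for about ten seconds, turn the output down if she reacts, and repeat until she stays undisturbed. Expect to finish near 5 W/cm² in situ, about a third of your setting, where suppression can still be detected. Then record both legs, looking for a reversible contralateral decrease that is absent in off-target sessions at the same intensity.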